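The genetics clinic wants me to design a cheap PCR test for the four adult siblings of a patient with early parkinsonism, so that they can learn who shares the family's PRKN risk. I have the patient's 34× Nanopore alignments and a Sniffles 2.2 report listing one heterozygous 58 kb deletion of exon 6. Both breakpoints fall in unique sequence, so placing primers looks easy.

A junction PCR only finds the allele I design it for. If the patient has a second variant, I could wrongly reassure a sibling who inherited it. Default Sniffles can get one deletion right and lose a larger one opposite it, because beyond 50 kb its depth-ratio ceiling of about 0.66 leaves little room above the expected 0.5. The primers must wait, since the genotype is still undetermined.

Above all, I need binned coverage through PRKN and a few megabases around it, smoothed enough that normal regions are flat. Doubling each bin's ratio to the diploid baseline gives its copy number. I'll also try to recover filtered deletions with `--long-del-coverage 1.5 --long-dup-coverage 1.1`, keeping only calls backed by junction reads and matching depth steps.

A plateau at three or four copies counts even without a call, as tuning and realignment can both fail on large gains.

If I find two variants, I'll phase them with reads or optical mapping and test the siblings for both. One assay will do only if the other exons have normal dosage and both relaxed and small-variant calling are otherwise clear.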